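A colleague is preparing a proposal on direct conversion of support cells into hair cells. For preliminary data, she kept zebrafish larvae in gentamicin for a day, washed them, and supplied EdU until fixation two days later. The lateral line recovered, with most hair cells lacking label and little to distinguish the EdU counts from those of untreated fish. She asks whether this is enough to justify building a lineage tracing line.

These data cannot yet justify the line. An unlabeled hair cell may descend from a precursor that replicated its DNA before EdU was available. That is plausible here, since proliferation crests around 12 to 21 hours after acute injury and her label arrived at hour 24.

She should repeat the work with 500 µM EdU in the 200 µM gentamicin bath for all 24 hours, alongside siblings given only EdU. After fixing some of each group at washout, she should chase the rest in plain medium for 48 hours. She can then count EdU-positive hair cells in matched neuromasts, averaged per larva, and measure regrowth as the final total minus the group's washout mean.

A clear excess of label in damaged fish would show that her first schedule overlooked division. Because this pitfall is only thinly documented, and division may continue during recovery, she should also label one group across both periods. Direct conversion becomes worth pursuing if substantial regrowth remains unlabeled even then.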